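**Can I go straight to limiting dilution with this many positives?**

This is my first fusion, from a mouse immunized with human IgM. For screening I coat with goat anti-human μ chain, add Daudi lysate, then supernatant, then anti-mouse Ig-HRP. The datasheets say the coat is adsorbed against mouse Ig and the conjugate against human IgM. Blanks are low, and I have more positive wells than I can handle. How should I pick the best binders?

**Accepted answer**

The customary move is to trust the datasheets and take the highest absorbances, but that may just select cultures making IgM. Adsorption uses mostly mouse IgG, so your coat can retain antibodies that grab mouse μ chains. Your conjugate then correctly detects mouse antibody, and adsorbing it on human IgM changes nothing.

The main fix is a parallel screen with a detector blind to IgM. Use protein G-HRP on wells coated with F(ab')2 anti-human μ, since whole goat IgG binds protein G. An Fcγ-specific anti-mouse conjugate should also do, if it passes the controls below. Keep your existing assay for its better sensitivity across subclasses.

Isotype the positives and rerun them minus lysate. Clone those that need lysate and show up with both detectors. Those seen only by anti-mouse Ig could be weak IgG or IgM, and judging an IgM requires directly coated antigen. Confirm your picks on purified IgM and on IgM-bearing versus IgM-free cells.

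This advice rests on limited experience, so test your lot with irrelevant mouse IgM and IgG, plus and minus lysate. The new assay should miss that IgM yet detect a known IgG binder.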